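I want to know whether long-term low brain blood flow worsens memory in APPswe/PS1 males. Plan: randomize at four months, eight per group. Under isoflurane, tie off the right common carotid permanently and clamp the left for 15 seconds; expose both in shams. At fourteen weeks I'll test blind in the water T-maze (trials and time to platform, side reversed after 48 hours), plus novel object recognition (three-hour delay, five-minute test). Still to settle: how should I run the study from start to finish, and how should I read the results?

If this study misled you despite clean shams and blinding, I would look first at what the ligation did to blood flow. The 15-second clamp contributes little lasting ischemia, so the chronic insult comes from the right carotid. That usually produces a mild, one-sided reduction, which collaterals partly restore over weeks. This is a reasonable model, but variable recovery matters when interpreting a negative result.

Could a motor deficit or turning bias masquerade as forgetting? It would have to persist for fourteen weeks and be strong enough to dictate choices. Unilateral ligation without sustained hypoxia rarely causes the infarction that would do that. Slow swimming would also affect time much more than correct choices, a fixed side preference would help in one maze phase and hurt in the other, and an object preference ratio largely allows for activity. Reduced supply to the right eye is possible too, but the other eye and the whiskers should suffice for these tasks.

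I would go ahead. Randomize within litters, match anesthesia time, temperature and analgesia, spare the vagus, and record deaths and exclusions. Measure flow in both hemispheres at surgery and after testing, which I take to be fourteen weeks after surgery. Run object recognition before swimming, counterbalancing objects and positions and setting a minimum exploration time beforehand. Balance the initial platform side, fix a criterion such as five consecutive correct choices, and reverse after 48 hours. Make trials to criterion primary, with latency secondary, and collect brains for infarct and amyloid histology.

More trials and weaker novelty preference, with similar swimming speed and total exploration, would support worsened memory from mild hypoperfusion in these males. A reversal-only deficit points more towards reduced flexibility. A null result with eight per group excludes only a large effect, and says little about sustained hypoperfusion if flow recovered. Claiming an interaction with amyloid would additionally require wild-type groups.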